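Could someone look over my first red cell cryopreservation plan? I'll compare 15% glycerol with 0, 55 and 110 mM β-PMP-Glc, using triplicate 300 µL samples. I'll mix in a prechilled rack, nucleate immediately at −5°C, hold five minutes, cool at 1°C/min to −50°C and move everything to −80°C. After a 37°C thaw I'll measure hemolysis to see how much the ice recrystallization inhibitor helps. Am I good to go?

Look at what happens just after mixing. You vary how much additive is in the tube, but give it no warm time with the cells. Concentration describes a treatment fully only when the contact conditions don't matter. For a small molecule that may cross or bind to a membrane, time and temperature can matter as much as dose.

Your zero-additive tubes won't mind, and should be 30–40% intact. Your 110 mM tubes will probably be at 20% or below, because this compound turns harmful when preincubation is chilled or left out. People have suggested osmotic stress from material remaining outside the cells, but that is unproven. The 55 mM tubes won't rescue the experiment, as that dose can lose to glycerol alone in its own right. You could easily see damage at both doses and conclude that the compound is simply toxic.

Keep your cooling program, but mix at room temperature and leave each tube there for 10 minutes before it goes to −5°C. Offset the additions to match your loading order. With 5–10 minutes of this, expect around 50% integrity at 110 mM. Don't stretch it for good measure, since the benefit is already declining by 30 minutes. The evidence for this window is thin, so confirm it in your hands with 0, 5, 10 and 30 minutes, warm and cold, giving each condition its own glycerol-only partner.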